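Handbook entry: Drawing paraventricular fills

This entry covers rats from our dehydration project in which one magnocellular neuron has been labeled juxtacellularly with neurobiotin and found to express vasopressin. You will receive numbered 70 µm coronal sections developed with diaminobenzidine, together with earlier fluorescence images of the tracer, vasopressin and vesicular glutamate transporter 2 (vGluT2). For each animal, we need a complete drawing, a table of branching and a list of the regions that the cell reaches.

One such fill can contain several axon-like processes, so finding an axon does not make the remainder dendrites.

1. Inventory all outgrowths from the soma and proximal dendrites, and pursue each fully before naming it. Axons can travel among dendrites.
2. Photograph each junction at successive focal depths, because a contacting fiber may have taken up tracer.
3. Separate main axons, which sweep past the fornix toward the median eminence, from their collaterals, which add no origins.
4. Score other independent processes as axon-like when they show vGluT2, prolonged uniform thickness, or profuse fine beaded branching. Leave short beaded dendritic sprigs unassigned, because beading is inconclusive.
5. Examine the suprachiasmatic and preoptic regions, amygdala and lateral habenula, since projections can leave the pituitary route.
6. Look beyond myelinated tracts where staining stops, because it may restart. Record these connections as inferred.
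7. Tabulate origins and branch points by category, including and excluding unassigned processes. Incomplete filling makes these lower bounds.

Support for this pattern is limited and mainly light microscopic, so establish it afresh for each cell.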